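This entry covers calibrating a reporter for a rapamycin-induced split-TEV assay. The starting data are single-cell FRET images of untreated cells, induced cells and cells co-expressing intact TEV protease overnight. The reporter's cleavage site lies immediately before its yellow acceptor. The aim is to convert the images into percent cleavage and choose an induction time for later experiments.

Complete cleavage brings corrected FRET near zero, so a substantial overnight residual should be treated as uncut reporter. Defining that sample as 100% cleaved would inflate every result.

1. Correct each cell's efficiency E for bleed-through and direct acceptor excitation, because both mimic FRET.
2. Calculate R = E(with protease)/E(without protease), using reporter-only cells for the denominator. Estimate cleavage as 1 − R, which needs no fully cut standard.
3. Titrate intact protease. Falling R and wide scatter indicate unfinished cleavage. Beside a folded domain, over half the sites may survive overnight.
4. If cutting is poor, add a charged spacer of about ten residues after the site. Keep glycine immediately after the cut, since methionine can almost stop an already slow reaction despite working in vitro.
5. Compare designs at one subsaturating dose, because saturation hides differences and few constructs support this fix.
6. Require R near zero, little scatter and a calibrated donor-to-acceptor ratio near one at modest dose, indicating cleavage without acceptor loss. Then repeat the induction time course.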